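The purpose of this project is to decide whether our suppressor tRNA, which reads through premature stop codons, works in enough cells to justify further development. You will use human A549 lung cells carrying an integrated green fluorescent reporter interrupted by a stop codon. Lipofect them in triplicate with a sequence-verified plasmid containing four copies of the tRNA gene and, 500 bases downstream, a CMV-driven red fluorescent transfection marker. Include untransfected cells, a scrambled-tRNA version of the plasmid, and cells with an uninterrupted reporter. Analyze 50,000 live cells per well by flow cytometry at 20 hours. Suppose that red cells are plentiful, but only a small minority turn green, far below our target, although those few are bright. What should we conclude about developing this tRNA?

Bright green cells, assuming the scrambled control lacks them, show that this tRNA can be processed, charged and used at the stop codon. With 50,000 cells per well in triplicate, counting error cannot explain their rarity. Reporter silencing could, but the uninterrupted reporter should reveal any widespread tendency toward that.

So I need to know whether a red cell necessarily contains a useful amount of suppressor. CMV is strong, and each transcript is translated many times, so a few nuclear plasmids can make a cell red. The tRNA gets no such multiplication and must compete with release factors at every encounter with the stop. Lipofection delivers widely varying doses, and at 20 hours the tRNA has had little time to accumulate and yield mature green protein. Red could therefore greatly overcount adequately dosed cells.

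I am also assuming that the marker is a passive bystander. It places a powerful polymerase II enhancer and promoter only 500 bases from genes that need polymerase III. Neighboring transcription can interfere through supercoiling, altered factor binding, or polymerases that escape termination and continue around the circular plasmid. Even a small escaping fraction could matter with CMV driving it, and all four tRNA copies share that exposure. The scrambled plasmid cannot reveal this, because it should stay dark either way.

If the marker depresses tRNA output, only cells with exceptional plasmid loads would turn green, giving plentiful red cells and a few bright green ones. An intrinsically weak tRNA could look similar, and nothing measured here separates the two.

I would not drop the tRNA on this result. There is a substantial risk that the construct understates how many cells it can work in, although I am less sure of the mechanism than of the ambiguity. Compare the present plasmid with one lacking the CMV cassette, supplying the marker separately, and read both at 48 hours as well as 20. Let that green fraction decide development.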